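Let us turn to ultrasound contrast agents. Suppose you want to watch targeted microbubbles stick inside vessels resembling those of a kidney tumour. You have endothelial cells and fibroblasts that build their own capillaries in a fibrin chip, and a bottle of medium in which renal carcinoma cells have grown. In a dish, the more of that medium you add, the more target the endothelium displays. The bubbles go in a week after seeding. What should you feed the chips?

Hold the tumour medium to about one-third of the feed, and accept that dose only if dextran crosses the network on day seven. From 48 hours, mix one millilitre with two of fresh medium, whose supplements are at one and a half times normal strength to allow for dilution.

Why ignore the dish? Because it has no plumbing to lose. At half or more, you gain target, but the vessels sprout and swell into extreme shapes, flow becomes undependable, and the gel may leave the walls. A bubble cannot bind a surface it never reaches.

Now, two supplements get special treatment. Give VEGF and FGF for the first 24 hours only, in controls too, since that is the schedule behind the one-third figure. Some labs get open, unconditioned networks while supplying them throughout, so run a small pilot with four groups: factors stopped or continued, tumour medium present or absent. Compare shape and flow.

Remember that this ceiling is a qualitative one, drawn from a single colorectal line. For kidney cells, try a weaker mixture alongside it.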